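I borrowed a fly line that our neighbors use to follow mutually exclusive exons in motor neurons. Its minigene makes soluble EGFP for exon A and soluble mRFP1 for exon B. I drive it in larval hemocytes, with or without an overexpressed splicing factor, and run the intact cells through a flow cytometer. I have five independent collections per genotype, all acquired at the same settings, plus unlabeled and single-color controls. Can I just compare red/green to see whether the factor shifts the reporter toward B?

Yes, the standard comparison suits your experiment. These reporters need extra care when different parts of a neuron are sampled, because axon terminals can favor the dominant exon more than cell bodies do. That calls for matched compartments and a construct with the colors reversed. Your hemocytes have no axons, and the cytometer collects light from each entire cell, so there is no choice of compartment to bias the result.

Gate on intact single cells, compensate with the single-color controls, and use the unlabeled sample to estimate autofluorescence. Select expressing cells by the same rule in both genotypes, checking that both channels are above background and within the linear range. Take the median background-corrected log2(red/green) for each collection, then compare genotypes with a two-sided test, treating collections as replicates.

Raise 2 to the overexpression mean minus the control mean to get the fold change. A constant difference in detection between the colors cancels here, so your existing line is sufficient. Report the result as a relative change in the reporter's B:A ratio.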